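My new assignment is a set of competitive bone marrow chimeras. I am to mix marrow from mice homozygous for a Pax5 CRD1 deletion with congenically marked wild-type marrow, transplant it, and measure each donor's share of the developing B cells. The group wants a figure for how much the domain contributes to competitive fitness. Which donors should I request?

A quick homozygote-only result could make CRD1 look less important than it is. Those donors' pro-B cells have double to triple the normal Pax5, which probably offsets some lost function. In unmanipulated mice, deletion over null brings protein closer to normal and worsens development, so I should look for the same in chimeras. One copy might also be too little early on, which means I need both doses. I will request Δ/−, Δ/Δ, +/− and +/+ donors, test each against the same competitor, and report their shares alongside donor-cell Pax5 levels.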